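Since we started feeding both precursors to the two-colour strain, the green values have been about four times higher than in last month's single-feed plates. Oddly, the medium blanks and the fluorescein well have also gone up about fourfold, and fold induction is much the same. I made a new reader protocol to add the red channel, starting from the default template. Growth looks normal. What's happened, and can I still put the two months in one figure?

Your new protocol is almost certainly reading green at a higher gain, probably because the template uses a different default or sets it automatically. Feeding can't brighten the fluorescein well, so a fourfold rise in that, the blanks and the cells points to the reader.

Compare the settings in the two months' data files, looking at gain first, then wavelengths and bandwidths, top or bottom reading, and focal height. To confirm, read one plate under both protocols, with blanks, a fresh fluorescein dilution series and some dim and bright cultures. The old protocol should bring the values back down. If it doesn't, ask whether the lamp or optics have been serviced.

Yes, you can combine the months. Subtract each plate's own blank, divide by its blank-corrected fluorescein reading, then normalise to OD, provided the fluorescein concentration and buffer were the same. If wavelengths or bandwidths changed, use the conversion measured from the cultures instead, since fluorescein and your reporter may scale differently. Plotting blank-corrected fold induction also works. Check that the brightest new wells haven't saturated, as those would need repeating, and mention the normalisation in the legend.

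For future runs, save a fixed gain for each channel. Include a single-feed condition on your next plate too, so that any claim about feeding rests on a same-day comparison.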